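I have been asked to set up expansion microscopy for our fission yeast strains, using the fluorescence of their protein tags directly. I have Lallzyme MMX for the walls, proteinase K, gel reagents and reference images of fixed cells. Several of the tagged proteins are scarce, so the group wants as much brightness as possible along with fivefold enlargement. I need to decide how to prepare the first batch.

These cells meet protease twice, because Lallzyme has some proteolytic activity of its own. My instinct would be to block it with PMSF to spare the tags. But with proteinase K at only 3 U/ml, that first exposure seems to supply part of the necessary softening. Blocking it risks cells that stay small or stretch unevenly. The explanation is unproven, though a spare aliquot with PMSF would show whether the effect holds here.

I will therefore leave Lallzyme uninhibited and protect brightness in two other ways. No detergent will touch the cells before or during wall removal, and the gel will get 0.05% fresh glutathione against polymerization radicals. More would only soften it.

I also need a casein assay of our proteinase K, since even fresh stock can fall short. If it is half as active as labeled, I need a nominal 6 U/ml. After 30 minutes at 37°C and swelling in water, I want both cells and nuclei five times wider. Keeping about half of an mScarlet-I signal would be normal.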